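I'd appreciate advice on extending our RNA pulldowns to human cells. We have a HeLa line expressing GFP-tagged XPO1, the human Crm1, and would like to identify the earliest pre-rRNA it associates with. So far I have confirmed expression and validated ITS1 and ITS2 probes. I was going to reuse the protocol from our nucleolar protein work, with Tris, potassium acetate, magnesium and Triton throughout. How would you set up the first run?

Make the first run a comparison of two whole buffers. Yeast Crm1 can emerge from your mixture stripped of all pre-rRNA, nucleolar 35S too, even though assembly factors purify happily. A phosphate mixture brings down yeast 35S, 27S and 20S without supplementary Ran. That knowledge is slim and the mechanism unsettled, so human XPO1 needs its own test.

Prepare one cleared extract, confirm that it contains the nucleolar precursors, and divide it. Give one portion your current buffer. Give the other two volumes of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mm sodium vanadate, with NP-40 Alternative at 0.2% final. Protect both with protease and RNase inhibitors.

Rotate with anti-GFP beads at 4°C for two hours. Wash each four times in its own buffer, detergent included, and reserve a fifth for a GFP western before isolating RNA.

Run parental cells for background and tagged PWP2 for stage specificity. Only interpret an empty early-precursor position where the known pre-40S and pre-60S cargoes are enriched. Go back to magnesium for any structural follow-up.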